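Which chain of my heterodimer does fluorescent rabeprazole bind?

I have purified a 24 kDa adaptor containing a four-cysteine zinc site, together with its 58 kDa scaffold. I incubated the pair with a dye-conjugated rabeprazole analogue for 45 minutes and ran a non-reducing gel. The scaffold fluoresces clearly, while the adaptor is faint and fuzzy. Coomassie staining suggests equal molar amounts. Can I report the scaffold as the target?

Not yet. The probe attaches through a disulfide, which free thiols can attack. Your scaffold may have taken its label from the adaptor, and quenching afterwards cannot reverse that transfer.

Repeat the experiment with N-ethylmaleimide (NEM) already in the tube. It caps free thiols, whereas zinc-bound cysteines mostly escape and still react with the probe.

Dilute the dimer to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, without reductants or chelators. Mix 10 µL with 10 µL of fresh 40 mM NEM for 10 minutes at room temperature. Leaving the NEM in, add 10 µL of 3 µM probe. After just 2.5 minutes, add non-reducing sample buffer and run the gel.

If the adaptor sharpens while the scaffold fades, the adaptor is the likely target. A lane reduced after labelling should be blank.

Evidence for this improvement is limited, and NEM can damage zinc sites, so try 0, 1, 10 and 50 mM and keep the lowest concentration that gives sharp, selective labelling.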